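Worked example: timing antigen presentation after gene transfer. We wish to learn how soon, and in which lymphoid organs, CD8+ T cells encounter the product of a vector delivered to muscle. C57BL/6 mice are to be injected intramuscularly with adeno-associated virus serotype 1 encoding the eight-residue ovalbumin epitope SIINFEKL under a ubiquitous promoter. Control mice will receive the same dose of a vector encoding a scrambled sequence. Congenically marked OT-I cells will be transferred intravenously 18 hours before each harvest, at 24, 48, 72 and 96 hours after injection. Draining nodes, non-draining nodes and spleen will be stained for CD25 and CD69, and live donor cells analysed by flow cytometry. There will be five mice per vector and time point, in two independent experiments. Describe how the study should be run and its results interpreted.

Let's draw the clock first. For harvests at 24, 48, 72 and 96 hours, we transfer naive OT-I cells at 6, 30, 54 and 78 hours. Each cohort gets the same 18-hour exposure, so we sample successive windows of presentation. That is enough time to raise CD69 and CD25, but generally too little for division and redistribution to blur the location.

Now, could our minimal epitope make presentation look early? It needs no proteasomal excision, so it may load class I more efficiently than a full-length protein. But proteins begin yielding peptides within minutes to hours of translation, and our harvests are a day apart. The shortcut is unlikely to dominate, and the minigene still needs vector entry, uncoating and expression. A different protein could differ in abundance or cross-presentation, so our timing belongs to this construct.

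We can run the study as planned. We inject matched doses into the same muscle, transfer equal cell numbers, and process draining nodes, non-draining nodes and spleen separately and promptly. We gate live, single, congenic CD8 cells and compare both markers with time-matched scrambled controls, which account for vector-induced inflammation.

We read the first harvest with activation above control as the time by which presentation is detectable. If that is 24 hours, we report "within 24 hours". We expect draining nodes to respond first, while later activation elsewhere would suggest spread of vector, antigen or presenting cells. These markers establish recognition, without identifying the presenting cell or proving effector function.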